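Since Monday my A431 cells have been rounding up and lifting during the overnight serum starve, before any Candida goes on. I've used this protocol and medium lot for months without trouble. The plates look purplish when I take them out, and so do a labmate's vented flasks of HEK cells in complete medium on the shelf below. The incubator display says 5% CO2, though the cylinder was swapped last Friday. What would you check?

Check the CO2 supply first, because the incubator is very probably delivering less than it claims. Purple phenol red means alkaline medium, and two people's cultures changing after a cylinder swap points to the gas. Your A431 cells would suffer first because serum-starved cells tolerate stress poorly.

Confirm that the new cylinder is labelled pure CO2, has pressure and is open, along with any shutoff or changeover valve. Set the regulator to the pressure in the incubator manual, often around 1 bar or a little less. Look for kinked tubing and brush soapy water over the disturbed fittings to find leaks. A working sensor should notice a failed supply, though, so make sure the display shows the measured value rather than the setpoint. If it really reads 5%, suspect the calibration too. Refill the water pan, since thermal conductivity sensors are affected by humidity, and ask whether anyone ran an auto-zero on Friday.

The quickest decisive test is an independent CO2 analyser or Fyrite kit. Failing that, put a dish of the same medium, without cells, in this incubator and another in a trusted one for three or four hours. Compare them immediately, as both will turn pinker on the bench. If only yours is purple and the supply is sound, have the sensor recalibrated or replaced.

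If CO2 really measures 5%, check for a leaking door seal and log CO2 and temperature overnight to catch an intermittent fault. Only if medium goes purple in both incubators would I try fresh bottles and check their bicarbonate content, since DMEM with 3.7 g/L runs alkaline at 5%.

Meanwhile, move everyone's cultures to another incubator and equilibrate your starvation medium there before use. Reseed from a healthy flask, or thaw a vial if the stocks haven't recovered within a passage. Treat experiments since Friday as suspect, because alkaline pH both stresses the monolayer and encourages Candida to form hyphae.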